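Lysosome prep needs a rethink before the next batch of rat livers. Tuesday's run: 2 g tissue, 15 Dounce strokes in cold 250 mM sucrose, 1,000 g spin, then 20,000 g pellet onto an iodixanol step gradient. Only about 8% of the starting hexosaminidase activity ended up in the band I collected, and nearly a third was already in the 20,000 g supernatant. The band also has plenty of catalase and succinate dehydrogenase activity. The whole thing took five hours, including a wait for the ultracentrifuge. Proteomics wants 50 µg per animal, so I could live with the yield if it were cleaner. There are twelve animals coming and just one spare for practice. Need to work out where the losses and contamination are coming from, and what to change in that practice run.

My best bet is early lysosome breakage plus a gradient that isn't resolving the organelles. Purity matters more, so the gradient gets priority. First I'll assay any saved fractions for hexosaminidase, including the 1,000 g pellet, since about 60% is unaccounted for.

On the spare, I'll use five loose-pestle strokes in 250 mM sucrose, 10 mM HEPES and 1 mM EDTA, pH 7.4, and wash the nuclear pellet once. Assaying fresh 20,000 g supernatant in isotonic buffer with and without 0.1% Triton will separate leakage (already fully active) from unpelleted lysosomes (latent, so spin longer).

Adding 3,000 g for ten minutes should remove heavy mitochondria. I'll split the subsequent 20,000 g pellet between my current steps and a continuous gradient of roughly 10 to 30% iodixanol, collect 15 fractions and measure protein and all three markers. Lysosomes should run lightest and peroxisomes densest, so I'll pool the light side of the hexosaminidase peak and check that 50 µg survives washing. Starting with 4 g allows a narrower cut, and booking the ultracentrifuge removes the wait.

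Leftover liver can test my fallback that day: swelling mitochondria with 1 mM calcium chloride in EDTA-free postnuclear supernatant, then separating on Percoll. Whichever gives the best enrichment with enough protein gets used for all twelve.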